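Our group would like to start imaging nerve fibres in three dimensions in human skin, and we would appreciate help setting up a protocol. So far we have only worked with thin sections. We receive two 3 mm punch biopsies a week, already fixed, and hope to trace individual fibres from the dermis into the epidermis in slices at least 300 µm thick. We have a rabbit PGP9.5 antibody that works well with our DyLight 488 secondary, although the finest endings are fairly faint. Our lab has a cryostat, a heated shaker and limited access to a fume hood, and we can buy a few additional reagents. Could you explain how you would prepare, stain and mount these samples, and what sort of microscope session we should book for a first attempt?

I would stain free-floating slices, clear them in ethyl cinnamate and image by confocal. Keep your PGP9.5 antibody, but buy an Alexa Fluor 647 secondary, since skin's green autofluorescence probably hides your finest endings. Ethyl cinnamate clears dermis well and needs little hood time.

1. Confirm the fixative, ideally Zamboni's or PLP for 12 to 24 hours, as prolonged formalin weakens staining. Wash, then sink the biopsy in 30% sucrose.
2. Cut 300 to 400 µm slices perpendicular to the surface. If your cryostat cannot manage this, hand cut roughly 500 µm slices with a razor.
3. Block overnight in PBS with 0.5% Triton X-100, 5% donkey serum and 0.02% azide.
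4. Incubate in primary at your usual dilution and at twice that concentration for three to four days, shaking at room temperature. Give each slice its own 300 µL, and include a control without primary.
5. Wash for a day, add secondary at 1:500 for two to three days, then wash for another day. Include DAPI to help locate the epidermal boundary.
6. Dehydrate in 30%, 50%, 70% and twice in 100% ethanol, for 30 to 60 minutes each.
7. Clear overnight in ethyl cinnamate using glass or polypropylene, then mount in it with a solvent-resistant spacer and a #1.5 coverslip. Store at room temperature, since it freezes in the fridge.

Book three assisted hours on a confocal with a 633 or 640 nm laser. Ask for a 20x or 25x multi-immersion objective with at least 0.5 mm working distance, and mention that the medium's refractive index is 1.56. Start with 0.3 µm pixels and 1 µm steps, increasing power with depth.

Cloudy slices usually need fresh absolute ethanol, while a dim centre calls for longer staining. If solvent shrinkage would compromise length measurements, use Histodenz-based RIMS instead, accepting less transparent dermis. Use the 647 secondary there too, since concentrated Histodenz (iohexol) can dim DyLight 488 and cost you the faintest endings.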